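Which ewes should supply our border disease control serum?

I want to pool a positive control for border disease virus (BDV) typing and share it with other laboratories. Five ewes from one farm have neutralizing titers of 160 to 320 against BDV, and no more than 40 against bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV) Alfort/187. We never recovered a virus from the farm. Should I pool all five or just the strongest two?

Titers like these arise when antibodies raised against an unknown virus cross-react with whichever strains you offer them. BDV infection could produce your ranking, but so could a CSFV-related ovine pestivirus. Such sera may barely neutralize genotype 1 CSFV, including Alfort/187, while reaching the thousands against genotype 2. You could end up distributing a mislabeled control, so keep the sera separate for now.

Ask a reference laboratory for parallel endpoint titers against the genotype 2 strains Diepholz and Catalonia01, together with Alfort/187, BVDV-1, BVDV-2 and two BDV strains, one of them local. Include the ovine virus if they have it. The genotype 2 strains matter most, and another genotype 1 strain is no substitute.

Take each ewe's best titer per species. Pool only if BDV consistently leads everything else at least fourfold, and label the pool "probable BDV," since the specificity of this typing is unmeasured. If genotype 2 instead leads BDV and BVDV fourfold, hold the material and contact your veterinary authority to exclude CSFV. Sequencing RNA from future abortions would check either answer.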